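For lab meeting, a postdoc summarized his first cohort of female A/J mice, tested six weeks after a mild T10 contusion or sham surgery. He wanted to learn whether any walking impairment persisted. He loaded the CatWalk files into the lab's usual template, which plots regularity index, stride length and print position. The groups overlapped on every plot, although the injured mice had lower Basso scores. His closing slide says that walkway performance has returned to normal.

The overlap cannot establish recovery. A/J shams already look impaired on all three measures, with regularity around half the maximum, and the Basso gap suggests a missed deficit. He should analyze girdle support, the percentage of time on the two forepaws alone or two hindpaws alone, followed by four-paw support. These can expose shifted weight bearing despite disordered stepping. He should average at least three continuous crossings per mouse, use two-sided tests against his shams, and check speed adjustment. Evidence is lacking for females at six weeks, so another cohort should confirm the result.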